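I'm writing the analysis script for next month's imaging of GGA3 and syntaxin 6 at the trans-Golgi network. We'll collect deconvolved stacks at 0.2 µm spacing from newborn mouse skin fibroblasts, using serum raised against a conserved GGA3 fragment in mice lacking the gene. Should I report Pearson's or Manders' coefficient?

Both coefficients assume that you know what each channel detects, and one of yours targets a region that several proteins have in common. If the intended protein is nearly absent, even faint binding to its kin can make up the whole picture.

In mouse skin fibroblasts, GGA3 sits around or below the detection limit, whereas GGA1 is plentiful and also occupies the trans-Golgi network. Excellent overlap might therefore say nothing about GGA3.

Self-tolerance doesn't guarantee that a knockout's serum ignores GGA1. It can fail on blots, though how much that carries into staining is unknown. First blot your newborn cultures for every GGA, with brain as a positive control. Then process wild-type, GGA3-null and GGA1-null coverslips side by side. If the signal vanishes without GGA3, use Manders' coefficient for the fraction overlapping syntaxin 6. Until then, label the channel "antiserum staining" and make no claim about where GGA3 lies.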